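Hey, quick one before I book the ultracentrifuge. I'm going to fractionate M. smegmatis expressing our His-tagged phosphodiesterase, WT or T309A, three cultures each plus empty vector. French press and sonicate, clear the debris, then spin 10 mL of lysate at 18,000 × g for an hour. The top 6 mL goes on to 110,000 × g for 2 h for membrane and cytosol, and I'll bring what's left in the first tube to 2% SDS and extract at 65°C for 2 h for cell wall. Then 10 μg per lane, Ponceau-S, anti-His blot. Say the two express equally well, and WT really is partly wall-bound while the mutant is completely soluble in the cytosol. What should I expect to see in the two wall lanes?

Let me follow the volumes. You spin 10 mL and remove 6 mL, so what's left is the wall pellet plus nearly 4 mL of supernatant. Adding SDS to that puts roughly 40% of all the soluble protein into the wall fraction.

Could that carryover be too small to matter? I'd need the wall's own protein to swamp it, but that much cytosol probably supplies a large share, even most, of the protein in the tube. Loading 10 μg won't correct it, Ponceau will look even, and empty vector only checks antibody specificity.

For the mutant, I get about 40% of the total tagged protein in the wall sample. If, for illustration, 30% of WT is wall-bound and the rest soluble, I get 30% plus 40% of the remaining 70%, or 58%. With similar total protein in both extracts, that is only about a 1.5-fold difference.

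So I'd expect a clear band in both wall lanes, with WT perhaps modestly stronger, and the mutant falsely appearing wall-associated. Before extracting, remove all the supernatant, resuspend and wash the pellet twice in lysis buffer, respinning at 18,000 × g, and only then add SDS. Blot for a cytosolic marker such as RpoB to check for carryover and unbroken cells. With a clean pellet, WT should give a wall band and T309A little or none.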